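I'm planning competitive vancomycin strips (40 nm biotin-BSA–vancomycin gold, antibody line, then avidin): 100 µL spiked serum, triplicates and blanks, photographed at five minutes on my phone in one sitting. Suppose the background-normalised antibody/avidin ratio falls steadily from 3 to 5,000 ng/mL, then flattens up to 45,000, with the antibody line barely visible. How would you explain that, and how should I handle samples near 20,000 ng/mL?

In this format, free vancomycin competes with the vancomycin on the gold for the antibody line, and particles that pass are captured by avidin through their biotin. More drug therefore weakens the first line and tends to strengthen the second, lowering the ratio. At 5,000 ng/mL, about 3.5 µM, the drug can plausibly occupy nearly all the antibody sites. Further drug then has almost no binding left to prevent, and the ratio settles at a floor set by background and nonspecific capture.

Photography could also affect the ratio, since lighting, angle and phone processing need not alter a faint line and a dark line equally. To create this plateau, however, it would have to hide a substantial continuing change across a ninefold concentration range. With one phone, one sitting, adjacent lines and background normalisation, such effects should mostly add modest scatter. The antibody line is also barely visible, so little signal remains for better imaging to recover.

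The plateau is best explained as ordinary saturation of the competition, with a working range of about 3 to 5,000 ng/mL. An undiluted sample near 20,000 ng/mL can be reported only as above that range. Dilute it 1:100 in drug-free serum, for example 10 µL into 990 µL, to reach about 200 ng/mL while matching the calibrators' matrix. Run 100 µL, photograph at five minutes alongside the standards, and multiply the interpolated concentration by 100. A 20,000 ng/mL spike taken through the same dilution will confirm recovery.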